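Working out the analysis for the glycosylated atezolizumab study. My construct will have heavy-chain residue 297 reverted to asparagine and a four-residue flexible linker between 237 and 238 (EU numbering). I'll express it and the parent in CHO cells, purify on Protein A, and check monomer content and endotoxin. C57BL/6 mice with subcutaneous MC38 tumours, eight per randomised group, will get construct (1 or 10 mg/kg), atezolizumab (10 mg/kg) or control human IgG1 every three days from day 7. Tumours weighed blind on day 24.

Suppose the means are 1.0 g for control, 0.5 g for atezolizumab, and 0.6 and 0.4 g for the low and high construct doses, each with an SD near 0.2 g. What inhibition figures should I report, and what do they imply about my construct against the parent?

Let's follow the antibody from the CHO cell, where restoring Asn297 should allow glycosylation. Protein A binds at the CH2-CH3 junction, away from the insertion, so we should recover both versions, and the monomer and endotoxin checks cover the main preparation problems. In the mouse, FcRn recycling uses that same junction and should be preserved.

At the tumour, could the linker alter PD-L1 blockade? It sits in the lower hinge, far from the unchanged variable domains. We would need a large affinity loss to matter at 10 mg/kg, and that is unlikely. The insertion does interrupt the Fc gamma receptor contact region, however, so effector function probably remains weak despite the glycan. We therefore shouldn't attribute any benefit to restored cell killing.

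Now we reach the weights. With an SD of 0.2 g and eight mice per group, a difference between means has a standard error of 0.1 g and a 95% margin of roughly 0.2 g. The reductions from control, 0.4 to 0.6 g, comfortably exceed that. The construct's 0.1 g advantage at matched dose does not.

Using 100 × (1 − treated mean/control mean), we report 50% inhibition for atezolizumab, 40% for the construct at 1 mg/kg and 60% at 10 mg/kg. The construct is active at both doses, but its matched-dose advantage, with an interval of roughly -0.1 to +0.3 g, establishes neither superiority nor equivalence. Nor can we claim tenfold potency, because the parent might do just as well at 1 mg/kg. That comparison needs a matching low-dose parent group.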